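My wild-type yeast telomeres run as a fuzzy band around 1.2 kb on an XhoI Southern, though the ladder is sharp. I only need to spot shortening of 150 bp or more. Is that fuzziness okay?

Yes, that fuzziness is normal. XhoI cuts within the Y′ element, releasing terminal fragments of about 1.2 kb that include roughly 300 to 350 bp of telomeric repeats. Repeat length varies between chromosome ends and between cells, so the band is always broad, and your sharp ladder shows that the gel is running well. A 150 bp loss will be an obvious downward shift.

Run wild type on both sides of your samples, load similar amounts of DNA, and compare the center of each smear. For new mutants, check two independent isolates after about four restreaks, since shortening can take 100 generations to develop fully.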